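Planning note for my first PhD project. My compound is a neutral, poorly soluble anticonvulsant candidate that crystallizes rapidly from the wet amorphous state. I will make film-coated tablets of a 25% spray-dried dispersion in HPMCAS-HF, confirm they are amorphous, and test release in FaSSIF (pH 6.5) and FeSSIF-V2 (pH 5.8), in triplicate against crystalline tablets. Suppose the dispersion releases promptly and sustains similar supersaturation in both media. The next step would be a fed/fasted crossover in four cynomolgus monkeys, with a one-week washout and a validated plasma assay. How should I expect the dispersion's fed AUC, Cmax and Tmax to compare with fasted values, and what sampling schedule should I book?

We might start by predicting similar AUCs, since the dispersion sustains similar supersaturation in both media, with food merely delaying the peak. But both media represent the intestine, so we need to ask what condition the tablet will be in when it gets there.

HPMCAS-HF is enteric. In an acidic stomach it stays undissolved but takes up water, and an ordinary film coat will not prevent that. We then have wet, plasticized amorphous drug held in the matrix, which is the state from which this compound crystallizes rapidly. The polymer may slow crystallization at 25% loading, but neither dry amorphousness nor prompt release from a fresh tablet tells us for how long.

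Now we add food. A fasted tablet may leave the stomach within an hour or so, whereas a fed one can stay for several hours, especially if it remains intact. The meal may raise gastric pH temporarily, but we cannot count on that to dissolve the HF grade. The fed arm therefore has much longer to crystallize before release, and drug that has crystallized loses its supersaturation advantage. Extra bile and lipid could compensate in part, although our matching profiles give us no reason to expect full rescue.

Because the drug is neutral, pH-dependent ionization is not a concern. A week's washout should suffice unless the half-life is unusually long, and four animals can reveal a large effect, though not establish equivalence.

We should therefore expect a later fed Tmax and probably a lower Cmax, with a real risk of lower AUC too. The size of that loss depends on the unmeasured crystallization rate in the wet matrix. Before committing the monkeys, we should soak tablets in gastric medium at 37 °C for half an hour and for about six hours, then repeat the intestinal release tests, reformulating if the long soak erases the advantage. Provisionally, we book both arms for predose, 0.5, 1, 2, 3, 4, 6, 8, 10, 12, 16, 24 and 48 hours, so that late absorption is not mistaken for lost exposure.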